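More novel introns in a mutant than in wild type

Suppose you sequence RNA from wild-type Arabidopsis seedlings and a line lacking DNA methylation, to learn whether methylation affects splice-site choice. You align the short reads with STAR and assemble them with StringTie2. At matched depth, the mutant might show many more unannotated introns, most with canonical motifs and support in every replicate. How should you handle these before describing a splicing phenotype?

The usual first move is to raise the read and overhang thresholds or tighten STAR's settings. That leaves some false introns in place. STAR and HISAT2 report spurious junctions between neighboring similar repeats, and these can be canonical, reproducible and even annotated. The suspect share is several times higher in methylation-free Arabidopsis than in wild type, possibly because of transposon RNA.

1. Run EASTR on all alignments from both genotypes. It compares 100-base windows at the two splice sites, counts genomic copies of the similar sequence and deletes alignments at suspect junctions.
2. Save the flagged list, which could include real splicing.
3. Reassemble, keeping the ordinary junction checks. Expect a few percent fewer unannotated introns, at a cost of up to a few dozen reference transcripts per assembly.
4. Report each genotype's flagged fraction and recount distinct junctions.

If the mutant's excess disappears, do not report increased splicing, even if its repeats are truly more expressed. If an excess remains, pursue the surviving junctions as your candidate splicing phenotype.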